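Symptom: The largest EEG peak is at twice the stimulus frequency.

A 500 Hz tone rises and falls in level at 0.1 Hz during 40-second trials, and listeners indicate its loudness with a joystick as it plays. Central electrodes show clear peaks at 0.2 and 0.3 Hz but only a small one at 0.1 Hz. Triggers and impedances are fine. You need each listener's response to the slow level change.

Likely cause: Rating can itself produce peaks at multiples of a very slow stimulus frequency, with little effect on the fundamental. Adding all three could give you mostly a measure of the joystick task.

Remedy: Score 0.1 Hz only, however convincing the other peaks look. Play the same tones without rating and compare conditions at each frequency. A harmonic counts only if it is still present, and its value should come from the unrated trials.

Before scoring, clear out the brief responses that rising loudness can evoke, since their repetition also makes spectral peaks. In every condition, smooth the trial s0 with a 0.5-second moving mean to get s1. Pass s1 through a 2-second median filter and a Gaussian filter (1-second full width at half maximum) to get s2. Transform s0 − s1 + s2, average log power over trials, and subtract the mean at 0.075 and 0.125 Hz from the value at 0.1 Hz.

If the small peak disappears: Report no reliable response. Claiming one requires group scores above zero and intertrial phase coherence above a random-phase null, and harmonics cannot stand in.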